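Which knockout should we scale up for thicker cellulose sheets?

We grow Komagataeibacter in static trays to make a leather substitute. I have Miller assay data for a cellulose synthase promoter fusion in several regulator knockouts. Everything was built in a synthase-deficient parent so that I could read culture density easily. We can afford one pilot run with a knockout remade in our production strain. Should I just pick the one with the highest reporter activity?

Treat your ranking as a shortlist. It describes cells that cannot make cellulose, and disabling a matrix pathway can change how a regulator affects that pathway's promoter. Your winner might do almost nothing once synthesis is working, even though every strain in the screen shared the same parent. This has little documentation, and I can't say that it happens in your organism, so check before paying for the pilot.

1. For each serious candidate, assemble four strains with the identical fusion: the production strain and the synthase-deficient strain, each with and without the regulator. **Rank candidates by the cellulose-producing pair.**

2. Run the strains together in replicate static cultures, using your tray medium.

3. Collect the sheet along with the liquid, homogenize, and see whether repeat aliquots match. Miller units are 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). Cellulose fragments will probably spoil the OD. In that case, lyse thoroughly and use total protein in the assayed lysate as the denominator for every strain, including the nonproducers.

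4. Tabulate both the fold change and the absolute gain in each background, since a large ratio can conceal a tiny increase. Fit a two-way ANOVA to log activity. Its regulator-by-background term tests whether the ratios differ.

5. Where the backgrounds agree, you can reasonably keep using the easy strains under those conditions. Where only nonproducers respond, remake the strains in case they picked up another mutation. A repeatable discrepancy is a background-dependent effect and gives you no reason to expect better sheets.

6. If a knockout thickens the sheet while barely moving the reporter in producers, use deletions and reporters to investigate other matrix components. Needing cellulose to form a sheet does not mean that the regulator acts through its transcription.

Finally, weigh washed, dried sheets from small trays before scaling up, because promoter activity alone does not establish yield.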